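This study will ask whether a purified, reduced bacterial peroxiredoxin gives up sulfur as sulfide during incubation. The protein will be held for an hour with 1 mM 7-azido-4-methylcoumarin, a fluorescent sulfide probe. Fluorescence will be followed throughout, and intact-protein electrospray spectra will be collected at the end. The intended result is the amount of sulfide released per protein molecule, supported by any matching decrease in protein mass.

The analysis will first establish whether the probe itself alters the protein. Millimolar azidocoumarin can modify a reduced bacterial peroxiredoxin within an hour, needing no copper or alkyne, and one product is 32 Da lighter than the parent. A lighter peak therefore cannot simply be credited to spontaneous sulfide release. Whether that species arises in solution or inside the spectrometer is unresolved.

Protein with probe will be compared against protein with vehicle, matched for buffer, illumination and duration. Azide-free 7-amino-4-methylcoumarin will serve as the dye-only control. After desalting, spectra will be deconvolved over a range extending below the parent. We will search for probe addition minus N₂ (201.18 − 28.01, a calculated +173.17 Da) and for sulfur loss (−32.06 Da), keeping the latter separate from dehydroalanine (−34.08 Da).

Peaks found only with the azide will be counted as probe-induced modification. If none appear, we will calculate sulfide per protein from calibrated fluorescence. If any appear, we will measure sulfide by an azide-free method and report that value.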